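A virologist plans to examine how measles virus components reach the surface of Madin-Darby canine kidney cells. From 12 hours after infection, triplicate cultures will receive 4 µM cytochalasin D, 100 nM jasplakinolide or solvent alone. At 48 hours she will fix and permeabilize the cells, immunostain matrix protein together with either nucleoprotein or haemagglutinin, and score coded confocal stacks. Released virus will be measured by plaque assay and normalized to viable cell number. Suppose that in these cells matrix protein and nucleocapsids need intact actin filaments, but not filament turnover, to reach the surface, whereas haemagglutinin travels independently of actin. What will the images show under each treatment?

Working back from a misleading set of images, I would first suspect that a drug had done something other than its nominal job, which solvent controls and viability counts would not reveal. Jasplakinolide stabilizes filaments, but high or prolonged exposure can gather actin into aggregates and deplete the normal network. Matrix protein could then stall, and you would wrongly infer a need for turnover. That would require substantial loss of usable filaments. At 100 nM, a modest dose, stabilization with some clumping is more likely, even over 36 hours. An actin antibody would show this better than phalloidin, which competes with jasplakinolide for binding.

The other weak point is scoring the surface in permeabilized cells. Cytochalasin D at 4 µM will disrupt filaments and change cell shape, so cytoplasmic material could look peripheral. To conceal the effect, however, cells would have to collapse until confocal sections could no longer separate the interior from the membrane. That is unlikely in most MDCK cells, and haemagglutinin gives you a useful outline in the same cells. Starting treatment at 12 hours also spares entry and precedes most viral protein accumulation, so material delivered earlier should not dominate.

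With solvent, you should see matrix protein and nucleoprotein together at the plasma membrane, alongside haemagglutinin, with some nucleoprotein remaining in cytoplasmic inclusions. With cytochalasin D, matrix protein and nucleoprotein should accumulate together inside the cell, while haemagglutinin still reaches the surface, so its overlap with matrix protein falls. With jasplakinolide, all three should reach the surface much as in the control. Released virus should fall with cytochalasin D. It could also fall with jasplakinolide if budding needs actin turnover, which would be entirely compatible with normal delivery in the images.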